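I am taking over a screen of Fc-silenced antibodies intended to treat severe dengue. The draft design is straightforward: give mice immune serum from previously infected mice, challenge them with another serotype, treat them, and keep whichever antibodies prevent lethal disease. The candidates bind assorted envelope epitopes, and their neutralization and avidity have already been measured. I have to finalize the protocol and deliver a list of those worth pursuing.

The serum donors are mice, and that could determine my whole list. A candidate apparently has to compete with the antibodies causing enhancement, and the human repertoire differs from the murine one. Under this draft I could throw away something that works against the antibodies patients carry. Sorting by neutralization or avidity would not save me, as those are informative mainly among antibodies sharing an epitope class.

So my first task is finding human convalescent sera, preferably several, each from a primary infection with a serotype other than our challenge. I will handle them individually and titrate them on FcγRIIA-positive K562 cells to see where enhancement peaks.

At that dilution, serum and virus get 30–45 minutes together. The candidate goes in next, diluted twofold from 2,000 ng/mL, for a comparable time. Cells go in last, with flow cytometry 48 hours later. My score is the percentage infected with both serum and candidate over the percentage infected with just serum. I will pencil in anything below about 0.5 at 1,000 ng/mL as likely to protect, without cutting candidates on such a weakly supported number.

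Those same sera then need individual mouse pilots, since volumes are not interchangeable. In the main run, serum precedes sublethal challenge by a day, and treatment follows challenge by a day. Every serum gets the full panel, a known protector, and an Fc-silenced nonbinder. I also need a group on nonimmune human serum. That group and the known-protector mice should live, while enhanced mice on the nonbinder should reach humane endpoints. Then I will line up scores with survival for each serum and move the cutoff if necessary.

Rejections will rest on human-serum outcomes, ideally from two donors or more. Mouse serum can remain as a tougher ranking exercise, and lethal virus alone as a basic activity check.

I should stay cautious. Little evidence underlies this, and serotype or volume could explain some of the apparent species difference, so I will include a donor matching the mouse serum's serotype. Human serum could simply set a lower bar. Neither version is proven to predict patient benefit, and both mimic maternal-antibody disease better than reinfection.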